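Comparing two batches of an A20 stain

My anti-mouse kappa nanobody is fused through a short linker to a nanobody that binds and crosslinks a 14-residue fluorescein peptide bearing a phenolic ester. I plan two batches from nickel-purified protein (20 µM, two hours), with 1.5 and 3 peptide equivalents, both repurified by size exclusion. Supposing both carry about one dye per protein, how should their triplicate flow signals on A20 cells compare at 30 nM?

What will the cytometer actually see? It reports fluorescein remaining on washed cells. A20 cells display kappa-bearing immunoglobulin, so the signal should follow the number of fusions bound times the dye on each. With one crosslinking site per protein, extra peptide has nothing useful to add once that site is filled.

Could the extra ester acylate the kappa-binding site and weaken the three-equivalent batch? The intended reaction is fast because binding holds the ester beside a particular nucleophile. The leftover peptide, roughly 10 versus 40 µM, has no such help, and a mildly reactive phenolic ester should modify little in two hours. To dim the stain appreciably, it would have to damage a large fraction of the protein, which fits poorly with both batches carrying about one dye. Obstruction by the neighbouring nanobody is also unlikely with these compact, independently folding domains, and would affect both batches equally.

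Could I get matching signals without any kappa binding? Size exclusion should remove the small free peptide, and nonspecific sticking at 30 nM should be slight. A20 cells have Fc receptors, but this fusion has no Fc. Two inactive batches would therefore both sit near autofluorescence, which unstained cells would reveal.

I expect both batches to give a clear positive shift with essentially the same median fluorescence, within ordinary staining and concentration error. Doubling the peptide should neither double nor noticeably reduce the signal, so I would use 1.5 equivalents in future.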